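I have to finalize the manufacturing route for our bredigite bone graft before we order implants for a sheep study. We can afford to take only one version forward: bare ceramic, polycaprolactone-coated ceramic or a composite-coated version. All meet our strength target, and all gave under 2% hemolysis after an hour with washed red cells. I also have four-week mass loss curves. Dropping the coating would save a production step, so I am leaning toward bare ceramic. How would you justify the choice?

Hold the order until you have compared all three versions at both 1 and 24 hours, and base the hemolysis part of your decision on the later result. Bredigite is a reactive calcium magnesium silicate that continues to change the surrounding fluid. Your early tie could conceal large differences, so you might be dropping a coating that protects cells. The mass loss curves cannot settle this, because a scaffold that degrades faster can still cause less lysis.

1. Set up triplicates of each version for each duration, preferably with several donors. Add 3- and 8-hour sets if you need to know when damage starts.
2. Use the same mass, volume and buffer throughout. Try 90 mg in 0.9 mL of 1% washed red cells in sterile phosphate-buffered saline, treating this as an unvalidated starting point.
3. Give every duration its own saline control, water-lysed control and scaffold blanks without cells. Otherwise, aging cells and shed debris could count against a graft.
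4. Incubate at 37 °C, spin out the cells, and clear the supernatant with another spin.
5. Obtain A by subtracting the 700 nm absorbance from the 541 nm absorbance and then removing the matching blank.
6. Within each duration, compute hemolysis (%) = 100 × (A_graft − A_saline)/(A_water − A_saline).

Before trusting a winner, measure supernatant pH and leave each scaffold in dilute lysate for 24 hours to see whether it merely removes hemoglobin. Use fresher cells if the saline control lyses overnight. If everything is almost fully lysed, reduce the loading or read an intermediate time.

If bare ceramic stays low at both times, hemolysis gives you no reason to keep the coating. If a coated version is clearly lower, favor it. The customary limits of below 2% for passing and above 5% for failing come from short tests. Evidence on late lysis is also sparse, and static tubes are probably harsher than tissue, so a high value calls for follow-up without proving that the sheep would be harmed.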